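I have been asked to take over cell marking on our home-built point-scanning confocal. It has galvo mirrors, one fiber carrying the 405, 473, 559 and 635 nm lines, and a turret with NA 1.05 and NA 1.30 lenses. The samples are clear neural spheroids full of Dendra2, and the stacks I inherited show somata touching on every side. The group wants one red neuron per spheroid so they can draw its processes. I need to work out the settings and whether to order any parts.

My first thought is the 405 nm line, but it converts on the way into and out of focus. Turning it down would only give me a fainter column of cells.

Primed conversion suits this better. Blue creates a millisecond intermediate and red finishes the job, which probably explains why conversion gathers where both are focused. Do I need optics to keep the beams apart until then? With visible red and a high NA, I do not, so the shared fiber can stay. I will avoid near-infrared, which might focus at a different height.

The lens and the mounting matter most. I will take the NA 1.30 objective, since the other would give a zone over 10 µm thick. I will choose cells around 20 µm from the glass, where I can expect about 4 µm. By 50 µm deep that doubles, so I will stop there.

Next I will meter the light at the sample, setting 2–4 µW of 473 nm and 1–2 mW of 635 nm, roughly 1:500. My control software must open both lines together and drive the mirrors at about 2 µs per pixel, as lingering widens the zone.

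Then I will focus on the middle of a soma and scan a 4–5 µm circle inside it for several seconds to a minute, pausing to look with 559 nm. If it is dim, I will keep going or return in half an hour. More blue would bleach the protein. If the fiber delivers too little red, I should allow several minutes.

Side views of a z-stack will tell me whether only one cell changed. Spare spheroids will give me the shortest exposure we can detect in the final images, and I will wait 2–4 hours for neurites to fill.

My expected widths rest on gels, and I have no success rate for living cells. I will check confinement and cell health on this rig before promising anything.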